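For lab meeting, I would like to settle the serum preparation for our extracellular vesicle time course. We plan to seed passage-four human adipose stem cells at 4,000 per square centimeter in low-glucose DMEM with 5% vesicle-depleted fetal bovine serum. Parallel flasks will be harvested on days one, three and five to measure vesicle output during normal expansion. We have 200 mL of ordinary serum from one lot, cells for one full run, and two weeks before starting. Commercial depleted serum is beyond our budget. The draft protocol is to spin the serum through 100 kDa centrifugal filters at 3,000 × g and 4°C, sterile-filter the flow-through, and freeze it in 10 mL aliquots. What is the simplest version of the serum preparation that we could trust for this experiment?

I expect a 100 kDa membrane to remove vesicles well, and it is cheap. But this experiment also needs the flow-through to support normal expansion, so I have to ask what else stays behind.

The membrane should retain lipoproteins, fibronectin, many carrier-bound growth factors and much of the albumin, despite albumin's nominally smaller size. That may be tolerable for a brief collection from established cultures. Here, sparse cells must attach and grow for five days in only 5% of that filtrate. I see a real risk of measuring output from poorly attached, starved cells.

Sterile filtration and a single freeze worry me little, since serum tolerates both. Adding more filtrate would not restore excluded proteins, and seeding in ordinary serum would help attachment without securing later growth. Using ordinary serum throughout would swamp particle counts.

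Overnight ultracentrifugation leaves more residual particles, but preserves much more soluble protein. I can measure a background, whereas I cannot correct for cells that never expanded, and there is only one run.

I would therefore borrow an ultracentrifuge, dilute the serum to 20% in DMEM, and spin at about 100,000 × g for 18 hours at 4°C. I would collect the supernatant well clear of the loose bottom layer, sterile-filter it and freeze aliquots, diluting to 5% for use.

I would take two precautions. During the two weeks, I would spare a few small wells of cells to compare attachment and five-day growth against ordinary serum at the planned density, proceeding only if they are similar. During the run, I would incubate cell-free medium for each harvest to measure background.

I expect near-normal growth with some residual particles. I am fairly confident this is safer than the flow-through, though only moderately sure it will match untreated serum.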